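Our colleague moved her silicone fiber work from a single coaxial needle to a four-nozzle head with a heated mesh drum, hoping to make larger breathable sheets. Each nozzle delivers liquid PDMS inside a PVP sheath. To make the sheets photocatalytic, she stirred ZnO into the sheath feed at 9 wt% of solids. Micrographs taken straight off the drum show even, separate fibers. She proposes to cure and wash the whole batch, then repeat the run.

She should expect that washing may leave a nearly airtight film. ZnO still touches uncured silicone on this instrument, and the sheath keeps fibers looking sound until it dissolves. They can then merge, even with only about 1 wt% ZnO remaining. For the next run, she should spin with plain PVP, cure at 100 °C for 24 hours and rinse three times in ethanol. Only then should she attach ZnO from isopropanol (0.1–0.35 mg/mL), using 365 nm light at 5 mW/cm² for two hours. Airflow through rinsed, dried sheets should decide acceptance.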